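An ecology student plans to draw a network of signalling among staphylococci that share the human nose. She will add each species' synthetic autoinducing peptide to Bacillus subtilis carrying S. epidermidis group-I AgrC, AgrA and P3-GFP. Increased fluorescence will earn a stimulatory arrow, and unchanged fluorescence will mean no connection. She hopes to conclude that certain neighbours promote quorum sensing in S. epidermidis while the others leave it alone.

Question 1. Will her plan support that conclusion?

No. Some native inhibitors activate this receiver alone, so a stimulatory arrow could have the wrong sign.

Question 2. Can she trust the missing connections?

No. Most inhibitors look inactive here unless there is cognate signal to compete with.

Question 3. What should she do before drawing the network?

She should measure the window with uninduced, induced, and induced plus S. epidermidis AIP-I cultures, then test every peptide alone and against AIP-I. She should draw stimulatory arrows only after confirmation in an S. epidermidis reporter.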